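An added label can interfere with a molecule in ways that only certain circumstances expose. I've been reading that fission yeast with fluorescently tagged spindle motors grow well and make spores, yet can build abnormal spindles in the first meiotic division. Possibly that division has less motor activity to spare.

Similarly, a peptide bearing a FLAG tag is cyclised by one enzyme system but not by another, ProcM. Swapping in an HA tag restores ring formation, perhaps because it carries less charge. Each label passes one test and fails the next.

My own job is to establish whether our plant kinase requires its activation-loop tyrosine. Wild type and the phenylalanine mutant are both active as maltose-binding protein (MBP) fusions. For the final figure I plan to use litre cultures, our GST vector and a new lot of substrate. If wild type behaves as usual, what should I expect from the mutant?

Wild type is my easy test, like ordinary growth or the accommodating enzyme. The mutant may be the demanding one, so its activity could vanish and my figure wrongly proclaim an essential residue.

Such a mutant really can work with MBP and hardly at all with GST, despite active wild types. With only one precedent, I can't give odds or say which fusion to believe. I'll prepare both sets in parallel, each with a kinase-dead control, and include portions with the tags removed. If mutant-to-wild-type rate ratios disagree beyond preparation scatter, I'll report construct dependence and examine aggregation, stability and loop phosphorylation.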